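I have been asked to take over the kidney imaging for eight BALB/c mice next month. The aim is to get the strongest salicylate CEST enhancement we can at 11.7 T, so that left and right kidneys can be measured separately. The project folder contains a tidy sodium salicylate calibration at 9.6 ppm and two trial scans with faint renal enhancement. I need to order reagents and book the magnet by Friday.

Simply reordering sodium salicylate could leave me with about a third of the available contrast, and I might then report that as the limit. The calibration tells me what salicylate does once it is in a voxel. It says nothing about the best way to get it there.

Aspirin has its phenolic position acetylated, so it would fail my tube test. But esterases in blood and liver remove that group in minutes, and the renal peak takes half an hour or more anyway. I should expect aspirin DL-lysine to climb faster and reach something like 15%, where sodium salicylate reaches around 5%. Looser binding to albumin might be why, though that is conjecture. I will order both and proceed as follows.

1. I will make aspirin DL-lysine fresh at 98 mg/mL in sterile water, which is 300 mM. My 100 µL dose amounts to roughly 240 mg/kg of aspirin, so tolerability has to be settled first.
2. Because the advantage rests on little evidence, half the mice will get 300 mM sodium salicylate as my own check.
3. Before dosing, I need a B0 map, unsaturated references (M0) and ±9.6 ppm baselines. Saturation will be 6 µT for 3 seconds, with a repetition time of 10 seconds.
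4. I will inject through the tail vein and keep alternating offsets for 60–70 minutes. Either agent should be under 2% at 6 minutes and highest at 30–40, so short bookings would hide the difference.
5. For each kidney, I will compute ST = 1 − Mz(+9.6 ppm)/M0 from the saturated images and take away the mean predose value.
6. I will try a 20-image moving average against motion, shorten it if it smears the upslope, and make sure muscle stays flat.

If we later want to claim a mechanism, I will also need T1 correction and mice given lysine alone.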